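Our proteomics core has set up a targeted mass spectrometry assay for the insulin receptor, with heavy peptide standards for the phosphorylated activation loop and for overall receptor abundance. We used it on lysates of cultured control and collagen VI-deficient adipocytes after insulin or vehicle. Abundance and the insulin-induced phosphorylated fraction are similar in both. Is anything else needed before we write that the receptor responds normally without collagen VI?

You still need to know how much receptor insulin could reach. Heavy standards make the quantities accurate, but digestion pools peptides from the plasma membrane and the cell interior. A missing matrix protein can shift receptor between those locations at constant abundance, offsetting a change in activation. For now, you have shown similar net phosphorylation.

Grow matched dishes for every replicate, serum-starve them like the others, and withhold insulin, because it promotes receptor uptake. Tag the intact cells with a biotin reagent that cannot cross membranes, quench, and enrich the lysate on streptavidin. Quantify receptor peptides against a surface protein you have verified is unaffected by genotype. Include a no-biotin sample and monitor cytosolic contamination.

With each term relative to its same-day control, calculate:

Activation per surface receptor = induced phosphorylated fraction × total receptor / surface receptor.

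Publish this with the uncorrected fraction and the surface level. Treat it as an index that assumes phosphorylation scales with the initial surface pool. The approach has little testing across receptors, so your enrichment must establish whether any redistribution occurs here.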